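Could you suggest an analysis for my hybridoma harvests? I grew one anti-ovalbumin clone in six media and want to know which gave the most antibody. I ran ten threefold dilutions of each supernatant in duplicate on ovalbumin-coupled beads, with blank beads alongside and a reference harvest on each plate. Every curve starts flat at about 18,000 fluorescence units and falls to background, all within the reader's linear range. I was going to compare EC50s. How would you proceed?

A quick comparison of the least diluted wells would wrongly declare all six media equally productive. Those wells have reached the same ceiling, and the information lies in how far each harvest can be diluted before its signal falls. Your EC50 plan captures that.

EC50 becomes misleading when samples level off at very different heights, as polyclonal plasmas can on beads, because each midpoint ignores the height of its curve. You have a single clone, and every harvest reaches about 18,000 units, so there is no height difference to lose.

Subtract the blank-bead readings and fit signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope), where d is the reciprocal dilution. A shared Top is reasonable here. Check that the duplicates agree and the slopes are similar, then divide each EC50 by that of the reference harvest on its plate. A ratio of two indicates about twice the reference's concentration of binding antibody. Rank the media by these ratios, and repeat the leading conditions in independent cultures before choosing one.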